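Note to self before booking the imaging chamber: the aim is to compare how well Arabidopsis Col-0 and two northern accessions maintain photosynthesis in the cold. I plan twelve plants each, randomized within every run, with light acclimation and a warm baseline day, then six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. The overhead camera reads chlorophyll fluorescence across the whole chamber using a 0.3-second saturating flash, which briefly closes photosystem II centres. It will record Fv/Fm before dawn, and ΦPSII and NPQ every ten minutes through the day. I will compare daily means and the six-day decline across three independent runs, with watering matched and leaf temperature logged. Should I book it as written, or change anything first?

Randomization within three independent runs covers position and batch effects, while matched watering and logged leaf temperature address drought and lamp heating. Cold, bright days will cause photoinhibition, but that is the intended challenge. The remaining question is whether measurement adds an injury of its own.

Sampling every ten minutes delivers 48 flashes a day, or 288 over the cold period. Assuming 6,000 µmol photons m⁻² s⁻¹ per flash, these add only about 0.4% to the daily light, so total dose and sustained heating can be dismissed.

Each flash, however, also sends a burst of electrons towards photosystem I. At 4 °C, carbon fixation drains them slowly, favouring reactive oxygen formation around its iron-sulphur centres. It is established physiology that photosystem I is vulnerable to both chilling and abrupt light increases, and that its repair takes days. Small injuries could therefore accumulate, eventually lowering ΦPSII and altering NPQ.

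Strong background light could protect against this by keeping photosystem I largely oxidized, so damage is a credible risk and far from certain. Yet that protection may itself differ among accessions. An apparent northern advantage in cold tolerance could then partly reflect tolerance of repeated flashes.

Nothing in the present design would reveal this. The warm baseline tests flashes when electron sinks are working well, predawn Fv/Fm does not directly report photosystem I, and replication would reproduce the artefact. Because the whole chamber is flashed, even plants omitted from analysis receive the treatment. Meanwhile, daily means and a six-day trend hardly require ten-minute resolution.

The booking should go ahead with daytime flashes reduced to one every two hours. Each run should also include a few extra plants of every accession, covered only for the moment of each daytime flash and otherwise equally illuminated, until a common final ΦPSII measurement. Agreement with the regularly flashed plants would support the time courses. If the covered plants perform better, their endpoint values should determine the accession ranking.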